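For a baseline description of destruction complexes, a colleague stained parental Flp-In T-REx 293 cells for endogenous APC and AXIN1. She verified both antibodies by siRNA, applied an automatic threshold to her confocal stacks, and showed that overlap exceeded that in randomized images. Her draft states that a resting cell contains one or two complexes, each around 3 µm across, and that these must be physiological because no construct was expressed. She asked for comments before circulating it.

The controls show that both proteins are present in these objects, but the physiological claim does not follow. This line derives from HEK293, whose adenoviral E1B-55k gathers endogenous AXIN1, APC, DVL2 and tankyrase into typically one perinuclear aggregate measuring 1–4 µm. Such a body would pass all her tests, and its brightness could push the automatic threshold above any smaller foci.

Observations in derivatives are mixed, and AXIN1 can sit near the nucleus in cells without E1B-55k. She should establish what her own bodies are as follows.

1. Co-stain E1B-55k, which is the essential addition. If host species conflict, use directly labeled antibodies or pair it with AXIN1 on parallel coverslips.
2. Set its threshold with a line lacking the protein. Segment in three dimensions and fill enclosed holes, since the viral protein surrounds the core and an unfilled mask could miss the contents. The shell may not be resolved by confocal imaging. Base the mask margin on resolution and registration error.
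3. Label every overlapping APC/AXIN1 object as E1B-associated, whatever its size. Inspect the overlays, as this rule has not been benchmarked.
4. Exclude those objects and reset the threshold for dim foci.
5. Deplete E1B-55k with two independent siRNAs alongside a control, and immunoblot at about 72 hours. Good depletion should disperse most round bodies that depend on it. Mask any residual E1B-55k rods too.
6. Stain γ-tubulin together with E1B-55k, and check whether any centrosome-associated bodies survive knockdown. Their relationship to the viral protein is unsettled.
7. Report aggregates, other foci and diffuse signal from at least 100 cells per condition.
8. Confirm the description in an unrelated line with intact WNT signaling and no E1B-55k, since image processing cannot restore sequestered protein to the cytoplasm.

The revision should call the remaining foci candidates, allow for complexes below confocal resolution, and leave open whether the aggregates degrade β-catenin.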